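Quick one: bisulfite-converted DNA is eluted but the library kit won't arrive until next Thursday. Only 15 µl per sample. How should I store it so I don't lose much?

Freeze it now at -80 °C, where it should be fine until next Thursday. A -20 °C freezer without auto-defrost is also fine for a week or so. Converted DNA is largely single-stranded and fragile, so avoid the fridge.

- Leave it in the elution tubes if they seal well, since transfers cost volume. If you must move it, use low-bind tubes, and seal plates with freezer-rated foil.
- Take any QC aliquot before freezing so you only thaw once. Don't dilute or dry down the rest.
- Spin briefly and freeze upright.
- On the day, thaw on ice, flick and spin before opening to recover condensation. If you're slightly short, make up the kit's input volume with its recommended buffer.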